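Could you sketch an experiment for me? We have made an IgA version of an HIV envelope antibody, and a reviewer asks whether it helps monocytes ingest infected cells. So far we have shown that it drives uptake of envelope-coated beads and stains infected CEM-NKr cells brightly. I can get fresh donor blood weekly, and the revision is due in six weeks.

Most people would reach first for the CEM-NKr cells, since they stain so well. That risks a flat curve from a working antibody. They are larger than monocytes and probably cannot be enclosed, and success with tiny beads tells you nothing about that. Build the experiment around the smaller primary CD4+ T cell.

In week one, negatively select CD4+ cells and give them 48 hours of phytohemagglutinin. Harvest three to four days after infection, accepting 10–40% p24-positive live cells.

In week two, pilot 0.05–1 µg/mL IgA on 30,000 targets for 30 minutes at 37°C, followed by three hours with 90,000 dyed monocytes. Stain surface CD3, then fix, permeabilize and stain p24. Draw the gate from antibody-free wells and report the percentage of p24-positive monocytes minus the irrelevant-IgA value. Those monocytes should be negative for surface CD3.

Experience with the line varies between laboratories, so include it in the pilot as a direct check. Spend the remaining weeks repeating the primary-cell experiment with more donors and imaging the ingested cells.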